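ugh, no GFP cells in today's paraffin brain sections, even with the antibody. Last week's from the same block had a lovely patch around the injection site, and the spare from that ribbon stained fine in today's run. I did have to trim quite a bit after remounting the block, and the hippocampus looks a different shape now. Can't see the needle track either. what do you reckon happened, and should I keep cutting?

You've most likely trimmed past the injection site. The changed hippocampus and missing needle track both point to a different level, and the spare staining well shows that the antibody and today's run were fine. Remounting may also have tilted the block, so you could be cutting obliquely.

Pause cutting until you know where you are. Compare today's sections with last week's against a brain atlas, using DAPI or a quick H&E, and check that position against your injection coordinates and cutting direction. If these are coronal sections, new asymmetry between the hemispheres suggests tilt.

If you're beyond the site, further cutting won't bring it back. Stain any saved ribbons or trimmings, starting with those nearest last week's positives. If the block is tilted and the injected side hasn't cleared the target, realign it in small steps and carry on, collecting everything. If you can't tell, take serial sections through another 200 to 300 µm, stain every tenth alongside a known positive, and stop if there's still no track or GFP.

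Should the patch be gone, you have last week's slides, but don't count today's as a negative result for this animal. For the next brain, collect ribbons through the whole site in one sitting, and keep them uncut from the strip in labelled, ordered boxes until you need them.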